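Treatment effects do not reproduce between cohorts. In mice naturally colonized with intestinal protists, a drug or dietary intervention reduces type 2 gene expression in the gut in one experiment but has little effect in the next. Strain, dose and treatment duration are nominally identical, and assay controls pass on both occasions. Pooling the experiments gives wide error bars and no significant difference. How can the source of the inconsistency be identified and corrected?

Suspect differences in starting protist colonization first. Natural burdens and species vary between litters and cages, and a cohort with little type 2 activation leaves little to suppress.

1. Compare the untreated groups, ideally rerunning both cohorts' RNA on one plate. Use reference-normalized Ct values, because setting each control group to one hides baseline differences. Weaker expression in the unresponsive cohort supports this explanation.
2. Quantify Tritrichomonas and screen for other protists and pinworms in banked samples. Use cecal contents if available, since stool can hide a lower burden and qPCR on ileal contents is unreliable. If colonization differs, give protist-free littermates a single isolate and allow three to four weeks before treatment.
3. If baselines match, check actual exposure through intake, compound stability and drug levels. Compare chow lots, autoclaving and antibiotic history, since these affect protists and bacteria. Reserve one lot of diet and compound.
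4. Check sampling, because expression varies along the intestine. Take the same segment at the same time of day.

Reanalyze log expression with treatment, cohort and their interaction, accounting for cage. Significance in only one experiment does not establish that the effects differ, and the first may simply have overestimated a modest effect.

For the repeat, randomize several cages per arm using baseline stool levels as a rough guide, and measure cecal burden at the end, since treatment may act on the protists. If variability persists, protist-free mice given succinate provide a more controlled test of effects on the host.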